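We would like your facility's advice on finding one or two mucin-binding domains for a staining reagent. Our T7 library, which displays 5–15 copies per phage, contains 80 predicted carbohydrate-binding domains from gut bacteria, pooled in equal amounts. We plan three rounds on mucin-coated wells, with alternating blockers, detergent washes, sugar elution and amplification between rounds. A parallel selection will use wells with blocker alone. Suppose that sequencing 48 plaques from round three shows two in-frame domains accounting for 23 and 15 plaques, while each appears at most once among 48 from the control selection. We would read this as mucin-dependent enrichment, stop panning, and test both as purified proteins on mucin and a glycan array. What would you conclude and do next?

Each domain starts at one part in 80, so I would expect fewer than one plaque of each among 48. Counts of 23 and 15 are far beyond sampling noise. What I need to decide is whether mucin caused that rise.

The reading assumes that these phage won by binding. Could they simply grow faster? T7 clones with undemanding inserts can take over during repeated amplification. But the parallel selection gave them the same opportunity, and both stayed rare. That comparison also argues against binding to plastic or blocker, and alternating the blockers weakens that explanation further. Both inserts are in frame, so there is no sign of a takeover by clones that display nothing.

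Could the control have recovered so few phage that two fast growers were lost by chance? That is possible with a severe bottleneck, but an equal pool of only 80 members is easy to keep represented, and both would have had to be unlucky. Selection on the mucin coating is much the simpler account.

They might still recognise something else in the mucin preparation, or bind well only because each phage carries several copies. I know that individual carbohydrate-binding domains are often weak binders, so the second possibility is a real risk for a staining reagent. Neither undermines the enrichment, however, and further panning would resolve neither. Testing purified proteins on mucin and a glycan array is the appropriate way to find out whether binding survives outside the phage and which sugars are recognised.

I also wonder whether stopping now would miss a better domain. It might, but the aim is one or two useful binders, not a complete ranking. These two already make up about four fifths of the sampled plaques, and another round would probably just shift the balance between them.

I am confident enough to accept this as mucin-dependent enrichment, with usefulness for staining still to be shown. My advice is to stop panning, purify both domains and run the mucin and array tests exactly as proposed.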